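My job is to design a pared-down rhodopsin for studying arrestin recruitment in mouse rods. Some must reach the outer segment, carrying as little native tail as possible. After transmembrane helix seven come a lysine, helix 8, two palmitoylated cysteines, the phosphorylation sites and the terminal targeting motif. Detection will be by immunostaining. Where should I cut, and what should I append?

I'm removing a whole region to be rid of one activity. Parts often serve more than one purpose, so something else may fail, and I would misjudge what was essential. Mutating a membrane protease's catalytic aspartates, for instance, also loosens its protective hold on a partner, making cleavage seem responsible for the protection.

Here I want to lose arrestin contacts, but the start of the tail probably also secures helix seven in the membrane through that lysine. Cut flush, rhodopsin stays in the endoplasmic reticulum even with its motif attached. I might then decide that helix 8 has to stay, and abandon the minimal design.

I'll therefore append the lysine and then the motif, since export of this truncation takes both. Alongside it I'll make the bare cut, lysine only and motif only, all with a small N-terminal tag. I expect partial rescue, and less in rods lacking native rhodopsin. I'll check exit by endoglycosidase H resistance in that background before adding back anything larger.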